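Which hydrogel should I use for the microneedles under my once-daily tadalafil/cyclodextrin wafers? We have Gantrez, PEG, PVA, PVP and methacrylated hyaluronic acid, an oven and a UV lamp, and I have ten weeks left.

I'd use PVA/PVP crosslinked with citric acid, because reservoirs rich in hydroxypropyl-β-cyclodextrin can make Gantrez/PEG needles shed their tips in skin within a day, even when they pass dry tests. Start with 15% w/w PVA (85 to 124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water. Centrifuge into moulds, dry for 48 hours at room temperature and cure at 130 °C for 3 hours. Shorter cures give more swelling, but recheck wet strength.

Gantrez is the fallback if PVA/PVP delivers poorly, though its greater swelling doesn't guarantee better delivery. It is well established under freeze-dried wafers and may tolerate lower loads or other cyclodextrins, but that needs testing. Try 20% Gantrez S-97, 7.5% PEG 10,000 and 3% sodium carbonate, dried and then cured at 80 °C for 24 hours. Cast a batch without carbonate too, as it swells less and is tougher when wet, though it may still lose tips. I'd skip methacrylated hyaluronic acid, since optimising its photocuring and wet strength could consume your ten weeks.

Spend two weeks making all three and checking Parafilm insertion and swelling, both in PBS and in concentrated wafer solution, where gels can behave differently. In weeks three and four, run complete patches on pig skin for 24 hours, wetting each wafer with 10 to 20 µL water. Include a solubiliser in the receptor fluid, or tadalafil's poor solubility will mask differences. Check arrays and unwiped skin for broken tips under magnification, using controls with glucose replacing cyclodextrin to separate incompatibility from handling damage.

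Of those that come out whole, keep whichever delivers most, since daily use could accumulate fragments. That leaves four weeks for replicates and two for writing.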